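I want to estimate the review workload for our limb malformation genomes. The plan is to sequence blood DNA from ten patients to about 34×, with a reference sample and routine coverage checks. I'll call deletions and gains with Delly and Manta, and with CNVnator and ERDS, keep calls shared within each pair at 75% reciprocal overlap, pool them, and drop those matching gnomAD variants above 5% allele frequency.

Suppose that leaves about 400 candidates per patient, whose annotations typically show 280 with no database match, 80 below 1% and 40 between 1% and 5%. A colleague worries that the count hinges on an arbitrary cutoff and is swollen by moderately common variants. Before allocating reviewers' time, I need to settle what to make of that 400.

Let's put the three bins on the board: 280 unmatched, 80 below 1% and 40 between 1% and 5%. For moderately common variants to swell the list, that last bin would have to be a large share of it. If we tighten the cutoff fivefold to 1%, we go from 400 to 360, a drop of only 10%. Even discarding every database match leaves 280.

Now we ask what else could put calls in the unmatched bin. Blood storage and extraction can fragment DNA, ligation can create chimeras, and amplification, if used, can distort depth. Random chimeras rarely share breakpoints, and the reference sample and coverage checks should expose gross depth problems. Requiring two callers removes more noise, although both can make the same mistake in repeats. Database matching can also miss a known variant whose boundaries were drawn differently, especially with depth-based calls. So a fair share of the 280 may be artefacts or unrecognised common variants, and we shouldn't call them all novel. They still reach a reviewer, though, and moving the frequency cutoff cannot affect them.

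We can take 400 per patient as a sound workload estimate for this pipeline, with little dependence on the 5% cutoff. We should budget for about 4,000 candidate calls across the ten patients, against 3,600 at 1%. Grouping calls that recur between patients may save some time, but most of the effort will go to the unmatched ones.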